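Dear student,

How many of the bands on a gel were in the original sample? Heat a protein that crosses the membrane many times in the detergent SDS, and much of it can aggregate. The resulting sharp band passes for a sugar-modified version, while the real monomer looks unimportant.

Or amplify two splice variants in one PCR. Long and short strands pair up, leaving a loop, and these hybrids can run as two extra bands that suggest undiscovered variants. The mechanisms differ, but each procedure manufactures some of what it displays.

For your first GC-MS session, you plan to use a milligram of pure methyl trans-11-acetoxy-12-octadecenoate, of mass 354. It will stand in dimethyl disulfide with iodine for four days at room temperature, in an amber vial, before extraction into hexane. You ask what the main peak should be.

Your molecule also passes through a treatment before you see it, and it has two adjoining groups able to respond. That opens routes to forms you never intended. The iodine mixture corresponds to the hot detergent, and the allylic acetate to the delicate protein. Searching for the simple adduct at 448, you might decide that the reaction had failed, or, as with the PCR bands, that you had extra starting compounds.

Gels can't tell us which products form; that is particular to this chemistry. Expect roughly 60% allylic mono(methylthio) alkenes at mass 342, with acetate gone and sulfur on carbon 11 or 13. Only about a quarter will be tris(methylthio) material at 436, despite the long wait. Had you used the free alcohol, the normal bis(methylthio) adduct would dominate after a day, although acid hydrolysis would destroy it and leave mostly thioethers.

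Plot m/z 271 and 157, one for each isomer, and inspect spectra across the whole peak. If they overlap, label it as a mixture of two derivatives from one starting ester.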